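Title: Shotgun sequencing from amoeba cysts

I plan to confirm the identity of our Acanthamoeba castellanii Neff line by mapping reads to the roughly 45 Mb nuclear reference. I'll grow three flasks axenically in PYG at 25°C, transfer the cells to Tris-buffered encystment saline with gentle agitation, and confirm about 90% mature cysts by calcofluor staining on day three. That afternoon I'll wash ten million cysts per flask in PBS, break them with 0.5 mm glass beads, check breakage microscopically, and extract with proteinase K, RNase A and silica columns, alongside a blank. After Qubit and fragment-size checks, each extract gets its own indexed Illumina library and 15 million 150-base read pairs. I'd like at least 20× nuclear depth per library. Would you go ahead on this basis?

The read budget gives us a margin to test everything else against. Fifteen million pairs at 300 bases per pair yield 4.5 Gb, or about 100× over a 45 Mb genome. If we lose roughly a quarter to trimming, duplicates, overlapping mates and failed mapping, we retain 75×. Reaching 20× therefore requires only a little over a quarter of the usable sequence to be nuclear.

The main competitor is mitochondrial DNA, which is present in many copies. At roughly 40 kb each, even several thousand copies amount to only a few hundred megabases per cell. Acanthamoeba nuclei are highly polyploid, with perhaps a gigabase of DNA in a growing cell. Encystment may lower that amount, but it also involves breaking down organelles. Even if we pessimistically make half the extract mitochondrial and ribosomal repeat DNA, we keep about 35× to 40×. Axenic growth means there are no food bacteria to consume reads, and washing removes most residual medium.

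Could we run short of DNA instead? Ten million cysts at a rough 0.1 to 1 pg each contain 1 to 10 µg, so ten percent recovery still supplies an ordinary Illumina library. The tough cyst wall is the obvious obstacle, but bead beating addresses it and microscopy confirms breakage. Beads also shear DNA, although usually to kilobase lengths, while we need inserts of only a few hundred bases. Your Qubit and size checks would catch poor recovery or excessive shearing before sequencing. The remaining tenth of the cells may lyse more easily and contribute disproportionately, but they belong to the same line, so they do not compromise identification.

I would go ahead as planned. The risk of falling below 20× nuclear depth in any library looks low, and I am fairly confident of that because the target survives pessimistic assumptions about both recovery and the nuclear fraction. A rough expectation is 50× to 70× per library, which is ample for comparing your line with the Neff reference.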